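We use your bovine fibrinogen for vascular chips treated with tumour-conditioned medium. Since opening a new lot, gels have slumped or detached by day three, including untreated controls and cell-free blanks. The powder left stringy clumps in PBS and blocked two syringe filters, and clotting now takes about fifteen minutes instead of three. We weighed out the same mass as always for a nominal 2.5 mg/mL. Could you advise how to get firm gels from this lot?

The likeliest cause is that much of the fibrinogen stayed undissolved and was lost on the filters, leaving your gels well below 2.5 mg/mL. Lots also differ in protein and salt content, so the same mass may supply less. We suggest making a fresh stock:

1. Correct for protein content and clottability using the lot's certificate of analysis. For example, powder at 70% protein and 85% clottable requires 4.2 mg/mL to give 2.5 mg/mL.

2. Bring the powder to room temperature and sprinkle it onto calcium-free PBS at 37°C, aiming for 10 mg/mL clottable protein. Allow one to two hours with occasional gentle swirling, and do not vortex.

3. Spin out any residue and filter warm through a low-binding 0.22 µm PES membrane.

4. Measure A280 on diluted samples before and after filtering (1 mg/mL reads about 1.5), and dilute using the filtered value.

5. Cast cell-free gels with your usual thrombin and a fresh aliquot, alongside the old lot if any remains. If only fresh thrombin restores three-minute clotting, replace your thrombin stock.

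Aprotinin is unlikely to help, since untreated and cell-free gels also fail. If the powder still won't dissolve, or clots slowly at a verified concentration, please send us both lot numbers and your readings so we can look into a replacement.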